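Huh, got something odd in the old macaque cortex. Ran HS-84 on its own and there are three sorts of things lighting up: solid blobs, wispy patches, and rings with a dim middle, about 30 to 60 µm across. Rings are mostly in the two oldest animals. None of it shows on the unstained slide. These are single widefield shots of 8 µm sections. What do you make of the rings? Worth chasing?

My best bet is that the rings are amyloid plaques, alongside compact ones (the blobs) and diffuse ones (the wisps). The size and age pattern fit, and they're worth a day or two, but one thin section can't establish their shape. I'd consider these explanations, in this order:

- They may be plaques with a fibrillar shell. An 8 µm slice samples only part of a plaque that size, so it can miss a small core and show just the corona. Follow individual rings through six to eight serial sections to see whether a core appears.
- They may be vessels with amyloid angiopathy, which is common in old macaques. Look for a smooth wall, a sharp lumen and stained tubes nearby or in the leptomeninges. Collagen IV or smooth muscle actin staining should settle it.
- They may have a core that HS-84 labels poorly, possibly because of its packing or limited dye access. Oligothiophenes can leave a true amyloid core dark while lighting up material around it, so stain a neighbouring section with thioflavin S. A centre that fills with thioflavin S, Aβ antibody or X-34 would support this.

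Start by revisiting the rings in brightfield or phase contrast to see whether the middle is tissue or lumen. Then stain for Aβ and collagen IV with HS-84 and DAPI, using one antibody per section in far red, since the dye's broad emission can bleed into red. Keep any formic acid retrieval to a separate section, as it can destroy dye binding. In the unlikely event that a centre takes thioflavin S but stays Aβ-negative after retrieval, it may be a different amyloid protein from the rim.

If the shape remains unclear, take confocal stacks through sections 50 µm or thicker. Should the rings prove to be nonvascular, with Aβ or thioflavin S in the centre but little HS-84, I'd pursue them by comparing centre and rim spectra and counting each type per animal. With only two animals driving it, treat the age link as provisional.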